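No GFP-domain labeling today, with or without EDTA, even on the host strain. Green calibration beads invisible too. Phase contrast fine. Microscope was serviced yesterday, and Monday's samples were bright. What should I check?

The fluorescence light path was probably left in the wrong state after the service. Invisible beads point to the microscope, so keep your samples cold and dark and don't remake anything yet.

Focus on the beads in phase, switch to GFP, and hold white paper at the sample position to look for blue excitation light. If there is none, start at step 1. If it's there, skip to step 3.

1. Check that the source is on, its intensity is above zero and the light guide is fully seated. A loose cover can trip an interlock.
2. Open the manual and software shutters and the fluorescence diaphragms, and pull out any neutral density filters.
3. Confirm that the GFP cube is really in position. If cubes were moved, your preset may now select the wrong one.
4. Look at the beads through the eyepieces. If they glow, check the camera port, any emission filter wheel, exposure and display scaling against Monday's image metadata.

Trying another channel with a highlighter mark on a slide also helps, since any signal shows that the shared light path is open.

If the beads stay dark, call the engineer back and borrow another microscope for today. Once they reappear, image your labeled host strain at Monday's settings before judging the EDTA comparison.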